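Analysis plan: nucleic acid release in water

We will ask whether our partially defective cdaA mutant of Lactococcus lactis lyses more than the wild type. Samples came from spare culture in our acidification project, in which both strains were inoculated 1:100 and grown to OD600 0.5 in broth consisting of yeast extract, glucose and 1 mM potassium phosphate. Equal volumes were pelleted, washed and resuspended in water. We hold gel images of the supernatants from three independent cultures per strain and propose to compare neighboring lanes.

The harvest broth was plain glucose-yeast extract with no added NaCl. Low-c-di-AMP cells can appear misleadingly stable when their final growth takes place in glucose-M17, heart infusion or salted medium, but none of those applies to these samples. We will therefore analyze the existing gels as proposed, without regrowing the strains. Genomic DNA and rRNA bands will be compared within each gel at one exposure. Consistently stronger mutant bands will be read as greater lysis, and similar bands as no detectable difference under these conditions. Conclusions will be qualitative.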